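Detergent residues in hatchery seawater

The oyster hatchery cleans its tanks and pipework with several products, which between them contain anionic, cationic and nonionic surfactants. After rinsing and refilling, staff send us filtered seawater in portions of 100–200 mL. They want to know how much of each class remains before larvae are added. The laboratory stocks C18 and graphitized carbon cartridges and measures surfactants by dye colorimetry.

Never combine the two cartridge eluates. Anionics can mask most or all of the cationic signal, and excess cationics can multiply the nonionic reading. The cartridges partly separate these classes, and pooling reunites them.

1. Pass a measured sample through C18, collect the flow-through, and load that onto carbon. C18 mainly recovers anionics, carbon mainly recovers cationics, and both recover nonionics. Avoid stacking with carbon first, which can give poor recovery.
2. Elute each cartridge into its own vial with 8 mL of acetonitrile to preserve the separation.
3. Dry each under nitrogen and redissolve in about 4 mL of ultrapure water. Record the volumes for the final calculation.
4. From each extract, take 1.1 mL for anionics, 1.1 mL for cationics and 1.5 mL for nonionics, adapting to your calibration. All six assays are needed because separation is incomplete. Ethyl violet with sodium sulfate tolerates the other classes when measuring anionics, but methylene blue needs checking.
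5. Calculate C = D × (A − A_blank)/m, where A is absorbance, m is the calibration slope and D is any dilution beyond that of the standards. Use each cartridge's own procedural blank, since backgrounds may differ.
6. For each class, report (C₁V₁ + C₂V₂)/V_sample, where V₁ and V₂ are the extract volumes. Adding at this stage counts both extracts without mixing them.
7. Spike a replicate of each extract with cationic standard. Poor recovery suggests masking, so a nondetect does not establish absence. Distrust nonionic values wherever the same extract contains comparable cationic concentrations.
8. Carry a mixed standard in salt water through everything and report its recoveries. Expect to lose roughly half or more of the cationics and nonionics on a single cartridge, and describe cationic results as likely underestimates. These expectations rest on few surfactants and are not correction factors. Check for breakthrough before using larger samples.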